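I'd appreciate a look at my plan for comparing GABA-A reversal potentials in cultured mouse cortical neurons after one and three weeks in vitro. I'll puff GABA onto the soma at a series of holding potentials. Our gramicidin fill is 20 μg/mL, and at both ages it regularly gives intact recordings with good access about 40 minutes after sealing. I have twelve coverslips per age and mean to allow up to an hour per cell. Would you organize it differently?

I would run it as you describe. The deciding point is that your own fill regularly produces intact recordings at around 40 minutes, so the wait is buying you cells.

My advice would differ for blind patches on layer 2/3 pyramidal neurons in a living mouse, with warm, fresh gramicidin at 80 μg/mL. Good patches there are near 50 MΩ within 10 minutes, and the working rule is to restart if resistance still exceeds 100 MΩ. That rule rests on practical experience and hasn't been shown to beat waiting. Nor is it established for cultures or lower concentrations. On your coverslips it would discard patches that were developing normally.

For each neuron, note the time of sealing and track series resistance until it is stable and meets your usual criterion. Then run the voltage steps and GABA puffs, correcting for the voltage drop across that resistance. With a high-chloride fill, exclude cells whose reversal jumps toward 0 mV and stays there, since they have ruptured.

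Use the same criteria at both ages, and keep your hour per cell.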